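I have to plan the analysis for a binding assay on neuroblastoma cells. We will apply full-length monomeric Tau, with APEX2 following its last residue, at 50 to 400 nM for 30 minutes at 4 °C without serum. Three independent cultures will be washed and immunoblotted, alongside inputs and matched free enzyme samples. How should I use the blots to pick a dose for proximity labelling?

One enzyme fusion is representing the ligand, which makes me pause. A large attachment can smother a contact surface, and then I would be choosing a dose from noise. For that to happen, though, it has to sit where it obstructs binding. On Tau, APEX2 does this at the N-terminus, probably by masking a membrane-binding region, and the curve goes flat even with the repeats intact.

Our enzyme follows the last residue, so it is C-terminal. That is the arrangement known to bind dose-dependently, with this tag, this form of Tau and this kind of cell.

The ordinary analysis will do. I will quantify bands against the inputs, subtract free enzyme from fusion at each concentration, and plot each culture separately. Then I will pick the lowest dose that gives clear net binding in all three.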